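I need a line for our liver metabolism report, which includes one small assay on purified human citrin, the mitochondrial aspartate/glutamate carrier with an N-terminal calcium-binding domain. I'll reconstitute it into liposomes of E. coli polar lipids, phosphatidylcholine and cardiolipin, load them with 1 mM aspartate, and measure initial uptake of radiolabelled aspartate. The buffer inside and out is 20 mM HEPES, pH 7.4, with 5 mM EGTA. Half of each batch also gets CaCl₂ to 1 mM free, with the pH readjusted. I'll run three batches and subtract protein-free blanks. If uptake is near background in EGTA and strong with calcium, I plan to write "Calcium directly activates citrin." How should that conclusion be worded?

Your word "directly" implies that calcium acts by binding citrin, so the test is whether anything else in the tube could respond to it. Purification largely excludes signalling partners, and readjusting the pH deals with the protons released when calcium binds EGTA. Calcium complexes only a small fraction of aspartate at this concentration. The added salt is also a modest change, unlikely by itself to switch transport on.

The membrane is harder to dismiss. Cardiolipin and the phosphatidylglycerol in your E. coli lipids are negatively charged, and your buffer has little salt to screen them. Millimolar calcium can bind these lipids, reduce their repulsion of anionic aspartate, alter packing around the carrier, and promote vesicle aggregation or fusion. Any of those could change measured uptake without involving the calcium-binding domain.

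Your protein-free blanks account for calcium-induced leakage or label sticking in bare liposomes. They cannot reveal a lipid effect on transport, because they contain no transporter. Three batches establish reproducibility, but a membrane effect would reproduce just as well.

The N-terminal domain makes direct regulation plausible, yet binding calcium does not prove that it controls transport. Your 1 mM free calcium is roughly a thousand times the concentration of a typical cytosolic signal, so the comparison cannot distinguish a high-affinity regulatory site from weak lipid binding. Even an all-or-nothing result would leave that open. Would your liposomes work at all in the EGTA buffer, even with a carrier that ignored calcium? Calcium is the only divalent cation you supply, so withholding it also deprives the anionic headgroups of their strongest counter-charge. Your supposed resting state could be a failed membrane preparation. Magnesium offers a way to separate the two, since it associates with these lipids but usually substitutes poorly at calcium-selective sites.

That argument identifies the confound without giving its size. It took experiment to find, on evidence that is still limited, that uptake can vanish without divalent cations, probably through vesicle instability, and return with calcium even when the calcium-binding domain is absent. Seeing whether magnesium alone restores your uptake is a quick test.

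Hold the activation sentence, including any softer version saying that calcium stimulates citrin, as there is a real risk that it describes the liposomes. Repeat the assay with about 1.5 mM free magnesium in both arms, present from reconstitution onwards, and word the conclusion from that result. Until then, write, "Calcium regulation of citrin could not be assessed, because the calcium-free control lacked divalent cations."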